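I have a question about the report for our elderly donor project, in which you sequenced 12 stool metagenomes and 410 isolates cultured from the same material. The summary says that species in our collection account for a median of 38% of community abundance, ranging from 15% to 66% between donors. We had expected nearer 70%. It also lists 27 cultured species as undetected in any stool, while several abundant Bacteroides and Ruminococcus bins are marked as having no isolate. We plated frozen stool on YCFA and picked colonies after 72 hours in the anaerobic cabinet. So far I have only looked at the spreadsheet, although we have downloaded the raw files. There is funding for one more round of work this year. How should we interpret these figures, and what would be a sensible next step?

Treat 38% as provisional. It is plausible for one medium and a 72-hour pick, but 27 undetected cultured species alongside abundant bins with no isolate suggests that some organisms carry different labels in the two datasets. Bacteroides usually grow well on YCFA, making their absence particularly worth checking.

Before spending anything, ask us to verify that both analyses used the same taxonomy and release, including any merged species groups. Even then, whole-genome matching and a marker-based profiler can put the same species in different bins. To test this, run real or simulated reads from a few isolates per species separately through the stool profiler with the same settings, starting with the 27. Adopt its label where a species consistently comes back as another bin, profile every member where calls are mixed, and include any unassigned isolates. Rejoin and recalculate, then map the stool reads to your isolate genomes with CoverM, dereplicating at 95% ANI and requiring 95% read identity, for an estimate independent of names.

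Some gaps will probably remain. Culture can recover species too rare for sequencing to detect, and about 34 colonies per donor will miss many others. Freezing, oxygen exposure and short incubation can also lose fastidious organisms, including Ruminococcus.

If the gaps are real, spend the funding on targeted culture from the three or four least covered donors. Use fresh stool if possible, pre-reduced YCFA with resistant starch or cellobiose for ruminococci, Bacteroides bile esculin agar for the fragilis group, and an ethanol-treated aliquot for spore formers. Pick through days 7 to 14, and screen by MALDI-TOF or 16S so that you sequence only new species.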